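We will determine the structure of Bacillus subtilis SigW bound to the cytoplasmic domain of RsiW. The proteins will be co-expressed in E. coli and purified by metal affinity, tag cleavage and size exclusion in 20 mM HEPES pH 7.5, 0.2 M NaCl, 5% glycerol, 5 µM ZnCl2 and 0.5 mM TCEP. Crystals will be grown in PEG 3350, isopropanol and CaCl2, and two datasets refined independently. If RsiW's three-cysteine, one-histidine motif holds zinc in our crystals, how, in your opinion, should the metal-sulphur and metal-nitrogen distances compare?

Three cysteines and one histidine should form an approximately tetrahedral zinc site, with the cysteines bound as thiolates and the histidine bound through one imidazole nitrogen. Sulphur is appreciably larger than nitrogen, so its bonds to zinc are longer. The near-neutral buffer and TCEP favour keeping the cysteines reduced and available, and calcium from the crystallisation solution is a poor competitor for a sulphur-rich site.

One might wonder whether the zinc came from the 5 µM ZnCl2 in the buffer instead of being acquired in the cell. That would matter for a claim about metal occupancy in vivo, but bond lengths depend on the metal, its ligands and its coordination number. Zinc occupying this motif will adopt the same geometry whenever it arrived.

The two independent refinements will indicate how precisely the distances are determined, and small differences among the three cysteines may fall within coordinate error. I expect the three Zn–S bonds to be about 2.3–2.35 Å and the Zn–N bond about 2.0–2.1 Å, making the metal–sulphur distances roughly 0.2–0.3 Å longer.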